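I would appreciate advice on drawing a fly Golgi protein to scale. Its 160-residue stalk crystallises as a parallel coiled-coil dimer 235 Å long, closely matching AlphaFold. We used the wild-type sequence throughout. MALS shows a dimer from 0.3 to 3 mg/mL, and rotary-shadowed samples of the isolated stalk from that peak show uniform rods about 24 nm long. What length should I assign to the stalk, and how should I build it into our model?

The 24 nm rods are the telling detail, because they give the length of your dimer outside the crystal. Agreement among a structure, AlphaFold and MALS is insufficient when nothing has measured shape, since each chain might bend back to make a four-helix bundle of unchanged mass. Such a particle would be only about 12 nm long here. Yours match the length expected for continuous helices, 160 × 1.5 Å = 240 Å, so you can proceed without a scattering experiment to settle that question.

1. Use the crystallographic dimer as the stalk, adding any unresolved terminal residues.

2. Assign it a length of about 24 nm. The metal coating limits the precision of shadowing, so the small difference from the crystal needs no explanation.

3. Attach the neighbouring domains with both N-termini at one end, as the parallel structure indicates, and draw unstructured linkers as flexible.

4. In the legend, cite MALS for the number of chains, microscopy for overall length and crystallography for the helix packing.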